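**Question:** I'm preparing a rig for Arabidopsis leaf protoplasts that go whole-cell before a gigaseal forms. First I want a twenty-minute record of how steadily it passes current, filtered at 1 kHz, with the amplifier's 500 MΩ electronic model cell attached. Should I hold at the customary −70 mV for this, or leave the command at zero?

**Best answer:** A long stay at a conventional setting is worth questioning, because living samples can deteriorate under conditions that they tolerate briefly. Protoplasts like yours often develop a growing inward current and die at negative holds, for unknown reasons, which is why they are settled and rested at 0 mV.

That failure needs a living cell on a pipette, however, and your headstage will be connected to resistors and a capacitor. Zero volts would also drive essentially no current, defeating the purpose of this test. Use −70 mV for the full twenty minutes. Ohm's law predicts about −140 pA, and you can read any drift as coming from the equipment.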